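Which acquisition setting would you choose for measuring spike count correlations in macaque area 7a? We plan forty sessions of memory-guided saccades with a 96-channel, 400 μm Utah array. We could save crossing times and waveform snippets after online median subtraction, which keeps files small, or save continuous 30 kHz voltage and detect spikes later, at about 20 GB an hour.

The first option makes an irreversible decision on each channel separately, although the channels may share noise. Noise that trips several detectors at once makes their counts covary, and keeping only the events discards the information needed to separate it out. With snippets, you could see that too many crossings coincide, yet be left with forty sessions of possibly overstated correlations.

Save the continuous voltage. Median subtraction and 400 μm spacing can leave enough common background to inflate correlations, even when snippets look like good spikes. The remedy is to whiten across channels before thresholding, and that needs the stretches between spikes.

Offline, mark events over 3σ after a trial ZCA whitening, calculate the covariance from the remaining unwhitened samples, and use it to whiten everything. Begin detecting at −6σ. As the method has had little testing, check in your first session that coincidences within ±0.5 ms end up near chance while most channels retain their rates.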